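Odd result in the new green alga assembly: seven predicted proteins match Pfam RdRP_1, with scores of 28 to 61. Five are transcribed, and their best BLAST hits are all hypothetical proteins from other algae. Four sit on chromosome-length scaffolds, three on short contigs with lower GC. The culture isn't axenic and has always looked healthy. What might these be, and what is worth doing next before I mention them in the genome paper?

My best bet is that most are reverse transcriptases (RTs), which share the polymerase palm fold. The alignment behind RdRP_1 (PF00680) has itself included RT relatives, so even your 61 doesn't establish viral origin. The four on chromosomes could be retrotransposons, with endogenous viral elements the next likeliest explanation. The three low-GC copies could be group II intron proteins from organelles or bacteria. A live RNA virus shouldn't appear in a DNA assembly, and neither transcription nor hits to algal hypotheticals separates these options.

I'd check them in this order, and the first two steps may settle it in an afternoon.

1. Scan all seven against the whole of Pfam with --cut_ga. A stronger, overlapping RVT_1 hit, or an adjacent integrase, RNase H or maturase domain, points to a retroelement. An RT could still score best against RdRP_1.
2. Run HHpred, or Foldseek on predicted structures, and inspect motifs A, B and C. Positive-strand viral RdRps usually have a second conserved aspartate in motif A, where reverse transcriptases have an aromatic residue. If still unsure, build a tree of the profile's source alignment. If your release has both RdRp and RT groups, make a profile from each and keep proteins scoring clearly higher against RdRp.
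3. Compare the short contigs' depth and neighbouring genes with the nuclear and organelle assemblies. Very high depth suggests an organelle or collapsed repeat, while bacterial genes throughout suggest a culture companion to remove.
4. For anything still looking viral, confirm integration with reads spanning both host junctions, or junction PCR. Search about 10 kb either side with BLASTX for capsid or helicase remnants, since gene predictors miss decayed copies.
5. Build a tree of the survivors with viral RdRps and the algal hypotheticals, which may be unrecognised insertions themselves. Include RTs so candidates aren't forced beside a virus. Shared flanks in a related alga would support an old integration.

In the paper, reverse transcriptases simply belong in the repeat or organelle annotation. Call a locus an endogenous viral element only if both viral ancestry and integration hold up. Anything unresolved can go in the supplement as a polymerase-like protein of uncertain origin, without delaying submission.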